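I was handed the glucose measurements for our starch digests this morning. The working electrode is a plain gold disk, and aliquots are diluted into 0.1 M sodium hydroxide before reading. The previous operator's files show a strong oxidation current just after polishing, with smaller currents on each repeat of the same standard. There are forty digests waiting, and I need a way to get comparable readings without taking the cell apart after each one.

Most people would first try a brief anodic cleaning pulse followed by a reducing step. Before adopting that, I should ask which metal reacts with the sugar.

I would hesitate with a Pt/Ni electrode in neutral buffer, where platinum supplies local hydroxide and nickel does the oxidation. Gluconate is thought to stay on oxidized nickel there, so even slightly positive holds hurt reuse, and about a minute at −0.2 V versus Ag/AgCl is the better starting point. My disk has no nickel, though. Gold itself oxidizes the glucose, and anodic cleaning is well established for it, so I'll go ahead.

I'll record a voltammogram in blank hydroxide to locate gold oxide formation and reduction against our reference. After each reading, I'll step briefly into the oxide region to remove adsorbed products, then below the oxide reduction peak to restore bare metal. I'll keep the delay before sampling the current fixed. Once repeats of the top standard agree and the blank returns to baseline, I'll calibrate and run the digests with check standards among them.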